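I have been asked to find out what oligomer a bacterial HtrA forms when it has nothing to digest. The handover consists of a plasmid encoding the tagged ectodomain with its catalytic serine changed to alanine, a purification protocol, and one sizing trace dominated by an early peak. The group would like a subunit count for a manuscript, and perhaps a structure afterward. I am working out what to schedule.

My first job is to put the serine back. Repeating the existing run would only describe the mutant, and this substitution can push a monomeric ectodomain into hexamers. Trapped host peptides might be responsible, but the mutation may also alter the protein itself. Even a perfectly stripped and refolded sample would therefore leave my question open. The precedent is a single enzyme, so I need a direct comparison to know about ours.

1. I will revert the codon and leave the tags and boundaries identical.
2. I will take both proteins through native nickel affinity and size exclusion, saving all peaks. I should test for self-digestion before assuming it, as weakly active HtrAs can stay intact.
3. I will check the wild type for full length on SDS-PAGE and for activity against β-casein, with each protein at 10 µM and 37°C.
4. I will load both on a calibrated column at 10, 50 and 200 µM. Earlier elution at higher loads would suggest self-association. I will also cover pH 6 to 9, since acid dissociates some HtrAs.
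5. I will divide each apparent mass by the sequence mass. A flexible monomer can run about a fifth too large. Unclear ratios will go to multi-angle light scattering or ultracentrifugation.
6. I will reinject isolated peaks, because slow exchange can make their proportions reflect how the sample was prepared.
7. I will take the answer from intact, active wild type without substrate. Anything unique to the variant gets reported as mutant-associated, and I can explore it by peptide mass spectrometry, refolding and adding substrate back.
8. I will save cryo-EM for the shapes of large species, as it would miss most monomers.

I must not treat a trimer as the required result. Many HtrAs are trimers, but Gram-positive ectodomains can be healthy monomers. My conclusion will not extend to membrane-anchored or substrate-bound enzyme, and if I cannot obtain intact wild type, I will call it provisional.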